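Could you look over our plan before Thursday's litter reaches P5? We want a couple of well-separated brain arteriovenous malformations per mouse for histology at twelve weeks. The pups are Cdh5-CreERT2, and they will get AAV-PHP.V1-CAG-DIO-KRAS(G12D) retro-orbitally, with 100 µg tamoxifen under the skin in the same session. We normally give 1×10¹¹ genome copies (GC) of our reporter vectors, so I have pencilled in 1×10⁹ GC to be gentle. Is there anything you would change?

Yes, cut the dose about thirtyfold, to 3×10⁷ GC per pup. Your reporter dose is meant to reach cells everywhere, so even a hundredth of it starts far too many malformations. Expect around sixty per brain at 1×10⁹ GC, with deaths before your endpoint. Instead, multiply the count you want by 1.6×10⁷ GC. Aiming for two should let the mice reach adulthood. That conversion is thinly supported and lots differ, so use your first litters to try 1×10⁷, 3×10⁷ and 1×10⁸ GC, recording whole-brain counts and twelve-week survival.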